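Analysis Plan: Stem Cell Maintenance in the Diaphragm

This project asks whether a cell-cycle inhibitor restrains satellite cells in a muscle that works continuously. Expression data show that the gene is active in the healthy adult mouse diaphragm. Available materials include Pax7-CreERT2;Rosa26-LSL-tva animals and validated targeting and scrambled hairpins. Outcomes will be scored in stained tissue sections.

Tamoxifen-treated mice will receive concentrated mCherry-shRNA RCAS by tail vein on three successive days. Repeated dosing can yield scorable labeling despite the vector's bias toward dividing cells, whereas a priming injury would itself cause activation. At three weeks, we will compare, per mouse, the MyoD+ share of labeled single cells and the ratio of labeled fibers to those cells. Increases will indicate lost quiescence. Because findings vary among laboratories and the diaphragm may behave differently, a pilot will check labeling yield and whether control-labeled cells are over 95% Pax7+ and under 5% MyoD+.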